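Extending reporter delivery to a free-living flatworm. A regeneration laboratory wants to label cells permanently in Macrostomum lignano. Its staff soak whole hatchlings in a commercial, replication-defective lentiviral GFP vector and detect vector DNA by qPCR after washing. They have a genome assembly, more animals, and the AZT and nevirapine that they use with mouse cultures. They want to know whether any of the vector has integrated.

A drug block is the familiar test, but failure to block could mislead. In intact schistosomula, antiretrovirals can leave provirus signal undiminished although sequencing supports integration. Even nevirapine, which requires no activation, behaves this way. The evidence is thin and the mechanism unknown, so sensitivity in Macrostomum must be tested directly. Base the verdict on controls that work without a drug reaching its target.

First, treat the vector with DNase. Give one group active vector and another the same dose heated at 65°C for two hours. Measure early and late vector cDNA after 24–48 hours. The heated group should be close to background.

Second, preamplify between the vector and abundant retrotransposons of this species, using two independent anchor sets, and follow with vector-specific qPCR. Relative provirus equals preamplified copies divided by copies in equally diluted, unamplified DNA. It should be clearly higher with active vector.

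Third, sequence vector–genome junctions, since heating cannot rule out DNA carried in by intact particles. Keep reads with the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Discard duplicates and merge sites within 250 bases.

Fourth, tally separately the junctions where the long terminal repeat's terminal CA directly meets host DNA, the mark of integrase. In schistosomula, expect only around one in ten to qualify, though the share here may differ. The remainder may include recombination or library artifacts, so total signal does not measure intact provirus.

Fifth, run exploratory groups with and without each inhibitor, and test the same drug and vector stocks on the mouse cells. Suppression there validates the reagents but says nothing about their action inside a hatchling.

A signal that disappears with heating and comes with authentic junctions supports integration, even if neither drug lowers it. One that survives heating or lacks junctions suggests plasmid carryover or unintegrated DNA. GFP expression needs its own test.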